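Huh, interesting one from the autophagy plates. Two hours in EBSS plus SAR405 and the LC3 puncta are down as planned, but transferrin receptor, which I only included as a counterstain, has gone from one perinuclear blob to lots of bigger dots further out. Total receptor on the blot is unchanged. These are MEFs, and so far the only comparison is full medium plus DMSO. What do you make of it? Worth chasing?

Most likely this is SAR405 acting on endosomes. VPS34 also makes the PI3P that early endosomes need to supply the perinuclear Rab11 recycling compartment. Inhibiting it can disperse that compartment within an hour and leave transferrin receptor in swollen early endosomes without changing the total. Starvation may contribute, since EBSS removes serum and transferrin as well as amino acids. It's worth one small experiment, though probably not a project yet.

1. Compare full medium and EBSS, each with DMSO or SAR405, for two hours. Dispersal with the drug in both media points to VPS34, while dispersal in EBSS alone points to starvation.
2. Co-stain for Rab11 and Rab5. I'd expect scattered Rab11, with the receptor in separate Rab5 dots. A surviving central Rab11 cluster would suggest just a sorting delay. EEA1 is less reliable here because its recruitment depends partly on PI3P.
3. Include washouts of 30 minutes and one to two hours and, if available, 1 to 3 µM VPS34-IN1. Recovery, and the same pattern with a second inhibitor, would support an on-target effect.

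Score the fraction of receptor signal near the nucleus, and record cell area, because starved MEFs can change shape.

If the effect needs both starvation and drug, I'd chase it with a fluorescent transferrin pulse-chase, read by imaging, since release can stay normal without the central compartment. If the drug alone does it, even with Rab11 dispersed, note it as expected VPS34 biology and pick another counterstain.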